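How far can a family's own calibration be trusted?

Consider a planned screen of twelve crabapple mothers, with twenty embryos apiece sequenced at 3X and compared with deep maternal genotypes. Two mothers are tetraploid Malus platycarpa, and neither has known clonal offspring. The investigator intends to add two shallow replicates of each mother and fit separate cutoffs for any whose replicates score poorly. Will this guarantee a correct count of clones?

It will not, although omitting the replicates is worse. Some tetraploid apples, unlike others prepared with the same kit, mismatch their own DNA so heavily that a borrowed cutoff makes their clones look outcrossed. Replicates reveal which mothers are affected. They do not show how well a lower cutoff excludes sexual embryos.

Prepare the replicates with the embryos and score homozygous and heterozygous match separately. Mothers that agree with the panel keep its cutoffs. When both replicates fall well short, check the deep library's identity, the mapping and the calling. If the shortfall persists, fit separate cutoffs by fifth-percentile quantile regression, allowing the heterozygous one to change with coverage. With no known clones in the group, lower that cutoff further by the difference between ordinary replicates and known clonal embryos. This allowance can be about one point and may be insufficient.

Then examine seeds from the family by flow cytometry. The methods generally agree, but cytometry may give false positives, and recalibrated sequencing may find no clones where cytometry indicates some. Accept a count that both support. If they conflict, withhold it and genotype more deeply.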